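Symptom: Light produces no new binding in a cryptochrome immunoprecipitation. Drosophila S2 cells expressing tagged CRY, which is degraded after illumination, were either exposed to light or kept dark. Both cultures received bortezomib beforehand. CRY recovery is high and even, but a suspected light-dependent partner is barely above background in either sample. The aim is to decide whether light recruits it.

Possible cause: Proteasome inhibitors can preserve bait yet reduce its association with a true partner. Treating both cultures offers no safeguard, because the drug may suppress the light-induced difference itself. How often this happens is unknown, as the evidence is slight.

Remedy: Limit CRY loss by harvesting soon after a brief light pulse, with timing established in drug-free cells. Process dark and illuminated samples with and without bortezomib together, and compare partner signal per unit of precipitated CRY. Meanwhile, record only that recruitment was undetected in proteasome-inhibited cells.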